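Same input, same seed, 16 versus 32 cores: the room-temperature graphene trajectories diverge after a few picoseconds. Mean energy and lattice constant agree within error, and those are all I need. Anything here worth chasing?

No, this is expected. Changing the core count changes the order in which forces are summed, and so the rounding in the last digits. Molecular dynamics is chaotic, so those differences grow exponentially and become visible within a few picoseconds. With a stochastic thermostat, the same seed can also give different random forces when the atoms are divided differently among processors.

Both trajectories are equally valid samples of the same ensemble. The meaningful test is whether the averages agree, and yours do.

A few things are useful as you carry on:

- Choose the core count on speed and cost. A small graphene cell may gain little from 32 cores, in which case two 16-core jobs with different seeds give more sampling for the same allocation.

- You can pool the two runs. Discard equilibration and the initial stretch where they track each other, then treat them as independent samples.

- Quote uncertainties from block averages or independent runs, since successive frames are correlated. Five to ten blocks, each much longer than the correlation time, usually suffice.

- Record the core count and code version alongside the seed. If you ever need to replay a trajectory for debugging, you will generally need the same executable, hardware and processor layout.

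Use the energy and lattice constant you have. Nothing needs rerunning.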